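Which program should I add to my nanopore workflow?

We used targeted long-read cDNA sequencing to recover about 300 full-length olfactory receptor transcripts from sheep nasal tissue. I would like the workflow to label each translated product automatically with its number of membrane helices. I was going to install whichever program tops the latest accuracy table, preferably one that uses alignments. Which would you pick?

Install several, and test them inside your workflow on well-characterized receptors close to each of your main subfamilies. Then take your labels from curated annotations where available, or from a consensus constrained by close homologs' experimental topologies.

Accuracy tables describe diverse proteins. Your receptors resemble each other, so a single flaw can mislabel as many as half, even with alignments and such a familiar fold. Experience is mixed, though, and a tool that loses on one receptor collection can win on another for unknown reasons. Only your own test will show what holds for yours.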